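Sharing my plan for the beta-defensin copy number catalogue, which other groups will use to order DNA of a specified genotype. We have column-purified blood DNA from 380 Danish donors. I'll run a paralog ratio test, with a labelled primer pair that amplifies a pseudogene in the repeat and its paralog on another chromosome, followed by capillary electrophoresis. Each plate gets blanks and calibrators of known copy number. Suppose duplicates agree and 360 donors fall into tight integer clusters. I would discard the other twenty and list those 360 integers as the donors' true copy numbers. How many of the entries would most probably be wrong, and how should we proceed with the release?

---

Agreeing duplicates and tight clusters make random measurement error a small concern, and the blanks cover contamination. Your blood DNA might amplify differently from the calibrators, especially if those come from cell lines. However, a proportional bias would generally pull the clusters off the integers, so your result argues against a large effect.

What the clusters cannot test is whether every donor's sequences count the same way. The assay measures amplifiable pseudogene copies against a paralog assumed to contribute exactly two. A primer-site variant that silences one repeat copy turns a true five into a clean four. If one reference allele is deleted or fails to amplify, a true three becomes a clean six. A repeat that has lost the pseudogene while retaining the defensin genes would also be miscounted. These errors are inherited, so they repeat perfectly in duplicates, and the calibrators say nothing about another person's alleles. Discarding the twenty removes the awkward ratios while keeping errors that land on integers.

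The number affected depends on how common such variants are in Danes, which your data cannot tell us. As an illustration, if each of about four repeat copies and two reference copies had a half percent chance of being missed, around 3% of donors would be affected. That matters for a catalogue, because groups ordering rare high or low genotypes would disproportionately receive the miscalled samples.

I would expect most entries to be right and plan for roughly ten to be wrong, though that is an order-of-magnitude judgement and it could be only a couple or a few dozen. Before release, type all 380 with an independent assay, such as digital PCR using a different target within the repeat and a different reference locus. List concordant calls as confirmed and the rest as unresolved, keeping the twenty, since they may help expose where the first assay fails.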